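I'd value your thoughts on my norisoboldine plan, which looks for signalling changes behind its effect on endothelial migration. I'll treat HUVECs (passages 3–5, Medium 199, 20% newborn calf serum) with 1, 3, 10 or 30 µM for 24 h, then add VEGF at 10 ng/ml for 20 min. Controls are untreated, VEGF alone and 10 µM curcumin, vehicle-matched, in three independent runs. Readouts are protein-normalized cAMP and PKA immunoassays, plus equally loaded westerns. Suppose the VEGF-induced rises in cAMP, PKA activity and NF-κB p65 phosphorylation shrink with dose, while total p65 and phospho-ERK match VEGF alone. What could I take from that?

I'll start with what else the treatment could do to these cells. A day with an alkaloid at up to 30 µM might injure HUVECs and blunt their responses generally. But injury sufficient to explain three falling readouts should usually weaken the ERK response too. Preserved phospho-ERK, steady total p65 and protein normalization make that unlikely, and the solvent is matched.

Next I wonder about the 20% serum, which binds small molecules and supplies its own growth signals. Binding would lower free norisoboldine, changing its apparent potency without inventing a dose response. Background stimulation could hide VEGF's effects, but you are supposing measurable rises, so it hasn't done that. I would just confirm that VEGF also raises phospho-ERK above untreated cells, since an unchanged band only means sparing if there was a response to spare.

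Could the compounds disturb the assays themselves? Norisoboldine is phenolic and curcumin is coloured, so either might affect a peroxidase or protein readout. However, removing the medium and washing the plates should leave very little at detection. Interference would also have to reproduce the same trend on a western, where small molecules are separated away, so I don't find it persuasive.

I would take the pattern largely at face value. Norisoboldine pretreatment dose-dependently dampens VEGF-induced cAMP and PKA signalling and p65 phosphorylation, without depleting p65 or shutting down VEGF signalling generally, since ERK is spared at 20 minutes. That makes a cAMP–PKA–NF-κB route a reasonable candidate, especially if your antibody detects Ser276, the PKA-associated site. It doesn't yet establish the direct target, the order of events or responsibility for the migration effect. I would next test whether a cell-permeable, PKA-selective cAMP analogue restores both p65 phosphorylation and migration, including a norisoboldine-only arm to reveal any baseline shift.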